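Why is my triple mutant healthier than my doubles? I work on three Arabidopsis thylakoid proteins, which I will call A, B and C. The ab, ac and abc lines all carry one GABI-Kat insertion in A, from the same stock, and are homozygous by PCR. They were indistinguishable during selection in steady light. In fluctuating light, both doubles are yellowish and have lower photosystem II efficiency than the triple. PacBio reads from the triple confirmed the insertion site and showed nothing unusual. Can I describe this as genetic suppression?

You cannot yet, because you know the structure of the locus only in the triple. Your PCR establishes that the insertion is there and intact A is gone. Plants in the original stock could still differ by a large neighbouring rearrangement, with each cross fixing whichever version it received. Structure might also change during breeding. If the effect appears only in fluctuating light, you would have missed it during selection.

The second and third steps below matter most.

1. Find out which individual founded each line, and use the seed generation you measured.
2. Get long reads for ab, ac and any single mutant in the comparison. Assemble the A locus independently for each.
3. Examine coverage for several hundred kilobases in both directions, including in the triple. Flanks can look normal when a duplication is longer than the reads. Divide each window's depth by the genome-wide median, expecting about 1 for no duplication, 1.5 for a heterozygote and 2 for a homozygote. Read breakpoints and orientation from split alignments.
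4. If a variant appears, screen plants from every line and the stock by breakpoint PCR or a copy-number assay. The chance of catching a type at frequency p among n random plants is 1 − (1 − p)^n, so 29 plants give about 95% for a type present in one plant in ten.
5. Put the parental stock in fluctuating light and score each plant. Separate green and yellow classes would suggest hidden variation.
6. Remake the key genotypes with an independent allele of A. Changing only the B or C allele retains the suspect region.

Suppression becomes credible if it holds across alleles and the yellowing does not track a variant. Evidence is too sparse to say how often related lines differ. Until you have checked, report the doubles as homozygous for the insertion, with flanking structure undetermined.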